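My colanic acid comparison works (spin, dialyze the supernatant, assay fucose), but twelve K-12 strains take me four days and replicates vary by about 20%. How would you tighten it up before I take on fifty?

I'd replace dialysis with ethanol precipitation in tubes or deep-well blocks, which should bring processing down to about two days for all fifty. I'd also assay whole culture, because supernatant alone measures shed polymer and can underrate strains that keep theirs anchored.

1. Grow three independent cultures per strain with the same starting OD, volume, temperature and harvest time. Use defined medium if you can, since yeast extract adds carbohydrate background.
2. Record OD600, heat whole culture at 95 to 100°C for 15 minutes to release cell-associated polymer, then spin at about 15,000 × g for 15 minutes. If you want the shed fraction too, spin an unheated aliquot for 30 minutes and take only the clear top zone, since encapsulated cells can stay suspended and add scatter.
3. Digest with nucleases and then proteinase K. Mix 300 µl of supernatant with three volumes of cold ethanol and leave overnight at 4°C. Use wide-bore tips for viscous samples.
4. Spin hard, wash twice with 70% ethanol and redissolve in warm water. Avoid overdrying, because incomplete dissolution adds scatter.
5. Run your fucose assay in duplicate with tightly timed heating, reading in plates. For the cysteine method, use A396 minus A427 and subtract the reading without cysteine.
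6. Normalize to OD, and include fucose standards, a medium blank, a cps deletion and an aliquot of one pooled supernatant in every batch.

Before scaling up, process one supernatant six times. If those agree within 5 to 10%, your scatter comes mainly from growth or harvesting. Also compare precipitation with dialysis on a low, middle and high producer. If recovery is poor, use a 96-well dialysis plate instead.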